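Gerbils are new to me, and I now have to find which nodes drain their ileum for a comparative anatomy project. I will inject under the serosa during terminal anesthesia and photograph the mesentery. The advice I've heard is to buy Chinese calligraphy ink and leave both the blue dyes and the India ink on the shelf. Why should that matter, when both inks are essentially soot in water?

The reason is unsettled: particle size, clumping, binder or concentration could each explain it. In mouse gut, AMI calligraphy ink stays compact and reaches nodes within seconds, while Pelikan India ink doesn't visibly drain. That comparison is qualitative, with one product apiece, so it may reflect brands alone. Evans and Chicago blue spread too widely, probably because dissolved dyes diffuse readily.

Gerbils go beyond that evidence, so I'll start with 10 µl of AMI subserosally in one animal. I expect one or two dark nodes at 1 minute, and on seeing that I'll map the rest identically.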